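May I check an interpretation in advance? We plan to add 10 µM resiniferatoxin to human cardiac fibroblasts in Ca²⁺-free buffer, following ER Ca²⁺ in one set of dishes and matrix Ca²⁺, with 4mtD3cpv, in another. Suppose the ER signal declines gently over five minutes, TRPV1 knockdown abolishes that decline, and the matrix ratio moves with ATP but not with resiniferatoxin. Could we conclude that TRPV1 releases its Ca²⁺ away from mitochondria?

The high dose would make many reviewers suspect off-target release, but your knockdown would answer them.

The weak link is that you would be inferring a difference in destination from two inputs that also differ in strength. Any measurement with a floor can make "more versus less" look like "present versus absent".

ATP sends out a fast pulse that easily clears the floor. A gentle leak, continually offset by SERCA, might raise matrix Ca²⁺ only slightly from its resting 0.1 µM. Your ER trace would establish that Ca²⁺ left the store, but the flat ratio would exclude only a large matrix rise. You could end up proposing a spatial separation that doesn't exist.

H9c2 cells produce just this pattern with 4mtD3cpv, and yet mito-R-GECO1 shows a rise in them. The difference probably reflects affinity, with reported Kd values of about 0.6 and 0.14 µM respectively, and perhaps dynamic range. That evidence is narrow, so your fibroblasts need their own test.

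Make mito-R-GECO1 your main readout. Stay at 10 µM, which ER-resident TRPV1 may need, and collect images 5 seconds apart from baseline through those five minutes. Finish with 1 µM ionomycin. Real transfer should appear as brightening beyond vehicle that disappears with knockdown and isn't explained by matrix pH. Don't substitute a longer exposure, because after 30 minutes the agonist lowers matrix Ca²⁺ in H9c2 cells, which would seem to support your original interpretation.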